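Anything supplied in great excess may influence the process it was meant to support. When cells displaying a protein are tested for binding to a target, albumin added at blood-like levels can brighten true binders, possibly through crowding. Non-binders stay dark, so the controls look sound and the protein gets the credit.

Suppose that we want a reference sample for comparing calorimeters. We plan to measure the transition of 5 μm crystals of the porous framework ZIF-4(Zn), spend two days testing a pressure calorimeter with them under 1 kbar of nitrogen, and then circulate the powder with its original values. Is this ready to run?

Here too an abundant substance is trusted merely to set conditions, although excess makes feeble interactions count. Nitrogen corresponds to albumin, and the calorimeters would be blamed for its effect: a weak peak near 190 K instead of a strong one near 137 K.

Releasing the pressure does not restore the sample. Within hours, far below published collapse thresholds, nitrogen shifts the transition and inactivates much of the powder, partly by forming a dense polymorph and probably also by remaining in the pores. Circulate an unexposed portion. Treat the exposed one as a new material, repeating ambient-pressure calorimetry and quantitative diffraction on both sides of the transition before assigning it any values.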